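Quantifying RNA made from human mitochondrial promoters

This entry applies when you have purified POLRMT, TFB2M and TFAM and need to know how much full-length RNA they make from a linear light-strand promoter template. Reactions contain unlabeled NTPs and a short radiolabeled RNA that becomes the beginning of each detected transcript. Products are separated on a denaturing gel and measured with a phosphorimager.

1. Use the 5′-phosphorylated trinucleotide matching +1 to +3. Despite being a homopolymer, it primes efficiently and specifically.
2. Do not substitute the dinucleotide, because it slips or adds the +4 base too soon and stalls.
3. Avoid the +2 to +4 trimer, which primes poorly despite its apparent anchor.
4. Check the primer yourself, since this ranking is only qualitative. Expect no ladder with the repeated nucleotide alone and one added base with the +4 nucleotide alone.
5. Confirm full-length RNA with all four NTPs, because a single addition can be a dead end.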